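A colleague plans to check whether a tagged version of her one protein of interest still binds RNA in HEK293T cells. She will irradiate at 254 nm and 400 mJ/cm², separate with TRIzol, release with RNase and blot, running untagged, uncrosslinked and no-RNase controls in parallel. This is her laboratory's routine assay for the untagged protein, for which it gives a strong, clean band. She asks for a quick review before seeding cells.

The plan is sound. UV becomes a handicap when searching for binders in HEK293T phase separations, where 0.1% formaldehyde recovers much more protein while still keeping out histone H3 and actin. Here there is a single target, and UV already detects it comfortably, so the untagged control gives a clear standard for judging the tagged version. More yield would not change the answer. A positive UV result also supports direct RNA contact, which fixation alone could not show. She should seed the cells and run the assay as written.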